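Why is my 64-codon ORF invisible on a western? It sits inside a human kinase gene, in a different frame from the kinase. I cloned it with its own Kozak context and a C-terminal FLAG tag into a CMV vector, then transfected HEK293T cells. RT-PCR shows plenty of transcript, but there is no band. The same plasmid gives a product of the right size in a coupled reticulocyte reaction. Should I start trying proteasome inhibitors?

Whether a scanning ribosome accepts an AUG can depend on sequence far upstream of the Kozak motif. Your cloning removed that sequence, so ribosomes may be passing your start and making almost nothing to degrade.

Before trying inhibitors, add back everything from the relevant transcript's 5′ end to your ORF. Also make a copy with the upstream AUGs mutated, keeping the tag and 3′ sequence the same in all three plasmids. Transfect them side by side and measure protein and mRNA. Native sequence can help enough to outweigh the AUGs it brings along. Those AUGs still repress, so the mutated copy is your best bet for yield, while the intact one suits questions about regulation. If a band appears, check that mutating the microprotein's own start abolishes it.

Your lysate result does not clear the construct. A long leader's advantage can be obvious with DNA transfection, smaller with mRNA transfection, and reversed in extracts.

The evidence for this is narrow, and many small ORFs express well alone, so let your three plasmids decide.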